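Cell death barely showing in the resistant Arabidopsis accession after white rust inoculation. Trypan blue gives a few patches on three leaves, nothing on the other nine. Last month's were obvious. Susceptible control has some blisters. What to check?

Suspect weak or uneven inoculation first, especially if the control has fewer blisters than last month. Few infection sites mean few dead patches.

- Repeat with sporangia from fresh blisters at about 100,000 per mL in cold water, checking a sample for swimming zoospores after a few hours at 12 to 15 °C.
- Spray evenly, swirling often, and keep plants wet, cool and dark overnight.
- Match last month's plant age and sampling time, since small lesions are easily missed.
- Include a needle-pricked leaf, and replace the stain if the wound edge isn't blue.

Meanwhile, inspect your existing slides for encysted zoospores at stomata. Few or none suggests poor inoculation. If you find spreading hyphae without cell death, check the seed and isolate identities and return to your original stocks.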